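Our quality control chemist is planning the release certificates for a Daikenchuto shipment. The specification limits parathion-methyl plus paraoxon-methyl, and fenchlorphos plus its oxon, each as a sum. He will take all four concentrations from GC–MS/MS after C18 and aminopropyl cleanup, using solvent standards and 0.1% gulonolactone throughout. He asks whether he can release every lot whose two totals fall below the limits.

Under these conditions, the two oxons read at about half their true concentrations, although their parents quantify acceptably. Each total therefore omits about half of its oxon contribution, and an oxon-rich lot could be certified while over the limit. Good repeatability and correct ion ratios will not expose this.

He can keep the solvent curves for the parents. For the oxons, have him spike final blank extract and solvent at the limit, both containing protectant, and leave them for the routine standing time. He should inject them in alternation, three times apiece, and correct for unspiked extract. Anything below 70% of the solvent signal disqualifies that solvent curve.

Next he should try calibrants prepared in blank extract, or standard addition, with calibrants and samples standing equally long. Success with either still has to be shown, using independent pre-extraction spikes that recover 70–120% with relative standard deviation at most 20%. These must span the reporting range, since matrix-matched linearity can fail around a tenth of the limit.

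Hold the certificates, requantify the oxons with the verified method, and release on the recalculated sums.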